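A conversion built for one substance treats every substance as though it were that one. Dual-energy CT, for example, identifies materials by comparing their attenuation of two X-ray energies. Software designed for iodine adjusts this ratio for body size, but calcium's ratio changes less, so calcium is overcorrected. The cure is to calibrate with calcium at the right size.

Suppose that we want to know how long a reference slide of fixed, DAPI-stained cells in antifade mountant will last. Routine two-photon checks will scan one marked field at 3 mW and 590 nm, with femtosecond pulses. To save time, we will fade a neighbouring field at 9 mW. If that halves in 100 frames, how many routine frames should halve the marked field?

This too converts between conditions, with power in place of body size. The customary cube law comes from other dyes and, like the iodine setting, adjusts too much. It predicts 2,700 frames, so we would keep trusting a faded reference and might blame the instrument.

Mounted DAPI near 590 nm has a bleaching exponent above 1 but no higher than 2. A threefold power change should alter fading only 3–9 times, so expect 300–900 frames. The range is provisional and its cause unknown, so establish the slide's own value.

1. Record decays on fresh fields at 3, 6 and 9 mW, correcting for laser drift.
2. Fit each rate per frame, using the initial slope if the decay is not exponential.
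3. Plot log rate against log power to obtain the exponent, b.
4. For exponential decays, multiply the 9 mW half-life by 3 raised to b. Until then, assume 300 frames.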